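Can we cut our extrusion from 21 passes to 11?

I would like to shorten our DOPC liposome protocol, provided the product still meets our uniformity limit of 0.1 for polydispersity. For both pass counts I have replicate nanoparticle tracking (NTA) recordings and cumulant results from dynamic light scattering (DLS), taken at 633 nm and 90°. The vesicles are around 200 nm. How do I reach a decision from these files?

Best answer: Your optics put the thin-shell scattering peak near 225 nm, right among your vesicles. Converting NTA to intensity weighting would probably mute both tails. Relative variance typically ends up around 40% below the DLS polydispersity index without reconciling the diameters, so inadequate extrusion could pass.

Instead, estimate number fractions pᵢ at diameters dᵢ by iterative maximum likelihood and leave them unconverted. Check m = Σpᵢdᵢ against the cumulant diameter and Σpᵢ(dᵢ − m)²/m² against the polydispersity index. Adopt 11 passes only if both width measures support your limit across replicates.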